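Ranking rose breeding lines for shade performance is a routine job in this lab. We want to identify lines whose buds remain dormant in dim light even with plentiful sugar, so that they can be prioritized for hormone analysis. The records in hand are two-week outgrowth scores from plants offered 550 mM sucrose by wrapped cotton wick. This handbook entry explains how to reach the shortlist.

Rescreen at 550 mM through a cut leaf rachis before shortlisting any line. Wrapping does not reliably stop sugar from crystallizing on wicks at 300 mM and above, so an apparently insensitive line may simply have been underdosed.

1. Prepare sucrose at 188 g/L. A weaker solution would no longer test the intended surplus.
2. Select the leaf attached at the scored bud and remove all but its lowest two leaflets, freeing the central stalk, or rachis, to enter a tube.
3. Cut the tip and place it promptly in a filled, supported 1.5 mL tube, because delay admits air.
4. Keep the end under liquid throughout. Remove a further 0.5 cm after one week and resubmerge it to provide a fresh surface for absorption.
5. Compare each tube's weight loss with an evaporation blank, and recut if uptake stops. The procedure is established in only one cultivar, and lines may drink differently.
6. Include rachis-fed mannitol as an osmotic control and wick-fed benzylaminopurine at 50–500 µM to test bud competence.
7. Shortlist lines that take up sucrose yet stay dormant. Record the light level, since the conclusion applies only there.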